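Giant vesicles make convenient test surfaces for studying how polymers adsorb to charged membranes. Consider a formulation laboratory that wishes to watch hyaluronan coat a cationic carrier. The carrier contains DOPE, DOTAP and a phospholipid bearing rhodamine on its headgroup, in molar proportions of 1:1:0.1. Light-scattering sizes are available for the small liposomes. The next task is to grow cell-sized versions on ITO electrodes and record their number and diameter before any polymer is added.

The swelling temperature must be one at which the whole mixture, label included, is lamellar. Fluidity alone is insufficient. Near 5 mol%, aromatic labels can induce interbilayer connections in DOPE/DOTAP at ambient temperature, and headgroup labels do so more readily than chain labels. Such films yield almost no usable vesicles without cooling, even under intensified fields.

Dry the lipid on nitrogen-plasma-cleaned electrodes, add 150 mM sucrose, and electroform for three hours at 3 ± 1 °C. Tune the amplitude upward from the DOPC value only after the chamber is cold. Dilute into isosmotic glucose over avidin-coated glass, and score the vesicles that have sedimented after 30 minutes at 20 °C. Subsequent imaging needs no refrigeration.

The link between phase structure and yield is inferred, so each new label warrants paired cold and ambient preparations with all other settings fixed. An isotropic phosphorus-31 NMR signal near 0 ppm warns of nonlamellar material. Its absence is inconclusive, since cryo-electron microscopy can reveal connections that the spectrum misses.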